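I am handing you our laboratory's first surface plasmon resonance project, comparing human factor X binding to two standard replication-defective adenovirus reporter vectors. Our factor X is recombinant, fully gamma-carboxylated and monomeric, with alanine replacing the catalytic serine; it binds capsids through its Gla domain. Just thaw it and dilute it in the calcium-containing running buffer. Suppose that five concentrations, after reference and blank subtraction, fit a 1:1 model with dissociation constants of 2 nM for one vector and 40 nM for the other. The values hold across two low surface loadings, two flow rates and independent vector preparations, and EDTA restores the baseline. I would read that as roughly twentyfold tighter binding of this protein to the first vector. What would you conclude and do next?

A change from 40 nM to 2 nM corresponds to about 1.8 kcal per mole at room temperature, a plausible effect of a few altered capsid contacts. The question is whether the measurement could create that gap by itself.

Avidity is the first candidate, because an adenovirus capsid is known to carry 240 hexon trimers, the usual binding sites for factor X. Here, however, the capsids are on the surface and the flowing protein is monomeric, binding through its single Gla domain. Many sites increase the response without making each molecule multivalent. Different numbers of immobilized or infectious particles likewise should not change the fitted affinity.

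Those dense sites could consume protein faster than flow delivers it, or recapture it during dissociation. Transport limitation should vary with loading and flow, and the values hold across both. Rebinding within a single capsid could escape that test, but it would slow apparent association and dissociation together, leaving their ratio largely intact. Slow equilibration is also an unlikely culprit. With an illustrative association rate of a million per molar per second, the complexes would last about 500 and 25 seconds, both measurable, and a kinetic fit does not require a plateau.

The reagent offers little further room for error. Full carboxylation and calcium support a functional Gla domain, while the catalytic substitution lies in a separate domain and makes proteolysis by the protein itself implausible. If only half the thawed material were active, both true constants would halve and the ratio would remain twenty. The claim also concerns this protein, so equivalence to plasma factor X is not required.

Finally, a damaged vector lot is hard to reconcile with agreement between independent preparations. Return to baseline in EDTA fits reversible, calcium-dependent binding and argues against accumulating aggregates.

None of these alternatives survives as a credible source of the difference. Such results would justify high confidence that this factor X binds the first vector roughly twentyfold more tightly under these conditions. The next step is to report the comparison with the sensorgrams and fits, without additional experiments.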